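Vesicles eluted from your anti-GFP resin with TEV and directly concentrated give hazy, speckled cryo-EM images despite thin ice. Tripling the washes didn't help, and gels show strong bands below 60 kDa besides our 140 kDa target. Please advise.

The haze is most likely soluble protein, chiefly the TEV itself. It goes in after the washes, so extra washing cannot remove it, and it can be concentrated along with the vesicles. TEV runs near 27 kDa, or just above 50 kDa as a GST fusion. Shed nanobody, near 15 kDa, and host proteins leaking from vesicles are the next candidates.

Add a size exclusion step before the final concentration. Reduce the eluate to about 0.5 ml, spin at 10,000 g for 2 minutes, and load onto a Superose 6 Increase 10/300, or a 10 ml Sepharose CL-2B or CL-4B column, in detergent-free buffer such as 20 mM HEPES pH 7.5 with 150 mM KCl. The vesicles run in the void, around 8.5 to 9 ml on the Superose, while smaller material enters the beads and lags behind. Collect the void peak, then concentrate gently in a 100 kDa device at about 2,000 g and freeze immediately. The column also removes glycerol from the TEV stock, which lowers contrast. Next time, titrate the protease down as well.

To identify the source, run TEV alone, a mock elution from unused resin, and the column fractions on one gel. Bands that stay with the vesicles are probably resident proteins or target fragments, which a western against the target can distinguish.

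If column losses are too high, first check later fractions for very small vesicles. Otherwise, pellet at 100,000 g for 45 minutes and resuspend gently in fresh buffer, or remove His-tagged TEV with nickel resin, provided your target has no His tag left, though this leaves other contaminants in. Judge the final concentration on a grid, because A280 will fall considerably after cleanup.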